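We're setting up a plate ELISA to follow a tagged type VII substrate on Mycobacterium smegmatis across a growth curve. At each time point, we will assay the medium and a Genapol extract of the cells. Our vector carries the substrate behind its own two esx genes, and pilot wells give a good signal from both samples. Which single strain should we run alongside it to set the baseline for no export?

Use the same vector with both esx genes deleted, preserving the promoter, the substrate's ribosome-binding site and its tagged coding region. A secretion motif mutant can read blank in medium yet remain fully extractable, so using it as your baseline could cancel genuine signal. The deletion can remove both signals while sparing production. Because supporting evidence is sparse, first assay whole-cell lysate, medium, extract and extracted pellet from both strains, including lysis and surface markers. Adopt the baseline only if cells remain clearly positive while medium and extract are negative.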